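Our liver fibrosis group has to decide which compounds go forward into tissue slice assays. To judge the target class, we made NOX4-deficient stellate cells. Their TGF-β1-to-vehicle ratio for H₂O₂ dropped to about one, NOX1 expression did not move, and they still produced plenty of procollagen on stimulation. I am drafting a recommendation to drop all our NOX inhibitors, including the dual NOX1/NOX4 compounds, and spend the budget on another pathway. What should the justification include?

**Best answer:** Hold the recommendation, since you could discard the very compounds that would work. A ratio of one also fits constantly elevated H₂O₂, which NOX1 can maintain without extra expression while its partner p22phox accumulates. Replace the ratios with protein-normalised hourly rates for both genotypes, with and without TGF-β1, and measure the partner subunits. Then knock down NOX1 transiently in the deficient cells. If peroxide and procollagen induction both fall, keep the dual inhibitors. Evidence for this compensation is mixed, so test your cells before moving the budget.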